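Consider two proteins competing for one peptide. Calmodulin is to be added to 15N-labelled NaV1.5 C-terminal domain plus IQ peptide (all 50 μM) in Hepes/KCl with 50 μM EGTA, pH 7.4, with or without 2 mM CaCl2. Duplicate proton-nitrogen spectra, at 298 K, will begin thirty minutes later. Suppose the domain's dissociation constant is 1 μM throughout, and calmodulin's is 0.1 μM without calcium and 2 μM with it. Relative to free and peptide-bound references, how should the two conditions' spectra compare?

The spectra report only the labelled domain's amide environments, so they chiefly measure its peptide occupancy. Solving the competition with all components at 50 μM gives about 0.3 μM free peptide and 24% domain occupancy without calcium, against about 1.3 μM and 57% with calcium. The reference without calmodulin is about 87% occupied at these concentrations.

Slow peptide transfer could leave the domain looking too bound after mixing. However, even a modest association rate of 100,000 per molar per second implies dissociation lifetimes of roughly ten seconds from the domain and a hundred seconds from calcium-free calmodulin. Transfer would have to be much slower to matter after thirty minutes, which is unlikely for a short peptide.

Calcium could also perturb peaks directly, but the small ionic strength change should not mimic binding across the peptide-sensitive residues. Without any handover, both conditions would show essentially the same position between the references.

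The calcium-free spectrum should therefore resemble the free domain more closely, at about one quarter bound, while calcium should bring it to a little over half bound. Fast exchange will give correspondingly shifted peaks, slow exchange will give paired peaks reflecting those populations, and intermediate exchange will add broadening.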